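Acid hydrolysis is meant to reveal what a cellulose powder contains by breaking it into sugars. I read that the customary hour of swelling suits fine powders but leaves some coarse grades partly undissolved, probably because acid is slow to work inward. Their glucose reads low, and the advice is to mill them and swell for longer.

Catheter pieces implanted under rodent skin are meant to show whether antibiotics kill attached bacteria. Intact pieces become plugged with tissue, which probably shields the bacteria and makes a good drug look poor. They should be split lengthwise.

In each case, what seems a fact about the target is probably a fact about the route to it.

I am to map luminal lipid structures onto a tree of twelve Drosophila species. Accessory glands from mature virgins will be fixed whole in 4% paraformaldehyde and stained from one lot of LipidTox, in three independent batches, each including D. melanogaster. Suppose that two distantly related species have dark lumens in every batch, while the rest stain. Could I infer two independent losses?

I too would be giving one treatment to samples that may not be equally easy to enter, and the hardest would read lowest. My dye is the acid or antibiotic, and the gland wall is the dense packing or plug. D. melanogaster is my fine powder, proving only that the method works where access is good. Another species' wall can exclude the dye in every batch, so either loss could be false. I can't tell beforehand which.

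Both species would have to go on the tree as unknown. I would examine them by differential interference contrast, where crowded, unstained globules would hint at exclusion. Then I'd puncture further glands, with D. melanogaster alongside, stain at 1:50 for an hour, and image retained contents near the opening. If structures stain, the trait is present. I could code absence only if the contents stayed dark with both LipidTox and LysoTracker Deep Red (1:100 for an hour), and the unstained view showed nothing resembling the relatives' structures.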